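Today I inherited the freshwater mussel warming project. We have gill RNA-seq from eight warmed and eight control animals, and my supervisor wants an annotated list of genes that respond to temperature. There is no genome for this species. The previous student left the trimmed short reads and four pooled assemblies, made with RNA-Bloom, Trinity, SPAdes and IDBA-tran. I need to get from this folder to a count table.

First I must choose the counting reference using both RSEM-EVAL and TransRate, with separate evidence on gene recovery and redundancy. RSEM-EVAL follows completeness, and its size penalty lets heavily duplicated or misassembled sets through. TransRate prefers clean, lean sets even when genes are broken up. Trusting either alone could leave one gene's reads scattered over copies or pieces.

I will give both programs identical reads and contigs of at least 200 bases. Their rankings can be almost opposite, though findings differ between groups, so I need to see what ours do.

For recovery, I will count complete BUSCOs and known proteins nearly covered by one contig. For redundancy, I will compare duplicated BUSCOs and TransRate's uncovered-base fraction. After removing plainly fragmented or incomplete candidates, I will take the leanest of those with comparable completeness. If only bloated ones survive, I will cluster and reassess, confirming that complete genes remain even if RSEM-EVAL worsens.

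Then I can check for chimeras, annotate and count. I will record both scores and note that this rule's benefit to expression accuracy is untested.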